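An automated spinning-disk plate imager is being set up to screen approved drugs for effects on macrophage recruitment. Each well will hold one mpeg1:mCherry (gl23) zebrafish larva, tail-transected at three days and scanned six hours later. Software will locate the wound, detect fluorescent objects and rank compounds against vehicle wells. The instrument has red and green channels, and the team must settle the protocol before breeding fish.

The standard pipeline treats each red object as a macrophage, which is unsafe because gl23 also lights up some neutrophils. Automation repeats that misidentification in every well.

**Question 1. How would this distort the ranking?**

Drugs that stop neutrophils would remove red objects and could be listed as macrophage inhibitors. When mpx:GFP (i114) is present, about one in seven labeled cells at such a wound is a red-expressing neutrophil. Imagine a well with 20 macrophages and 7 of these cells. The software reports 27, and a drug that excludes all neutrophils brings that to 20. Macrophage recruitment seems to drop by a quarter without having changed.

**Question 2. How should the screen be built?**

Load the plates with double carriers from a gl23 by i114 cross. Reserve wells for single carriers, which supply the thresholds and reveal bleed-through. Scan both channels through the whole tail, and have the software outline the area between the end of the caudal vascular loop and the wound margin.

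Segment cells plane by plane so that neighbors at different depths remain distinct. Label each as red-only (R), green-only (G) or dual (D). The rule for D must demand that both signals fill the same cell body, because average green intensity alone could also capture macrophages containing green fragments. Those belong in R.

Rank compounds on R. Export G + D as the neutrophil count, D/(R + G + D) as the overlap for each treatment, and D/R as the relative overcount avoided.

**Question 3. What needs validating before the hits are trusted?**

Film a few wells to check that dual cells are quicker, rounder and more direct in their paths than red-only cells. Retest leading hits with a csf1r reporter, masking pigment cells. Finally, remeasure the overlap whenever the lines, injury or timing change. It is nearer one in fifty with mpx:mCherry and mpeg1:GFP, and both estimates have too little independent confirmation to be coded in as constants.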